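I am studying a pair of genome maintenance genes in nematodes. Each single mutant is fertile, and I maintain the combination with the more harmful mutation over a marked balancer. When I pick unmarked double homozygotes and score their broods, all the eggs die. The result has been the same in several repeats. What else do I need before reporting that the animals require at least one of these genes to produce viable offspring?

Rebuild the double using a different balancer, preferably over the other locus, and score hatching from first-generation homozygotes again. A parental balancer can affect apparent viability after it has segregated away, so repeats from one stock share any bias. For example, mus-81; him-6 appears fully lethal through nT1 but partly viable through hT2. How widely this applies is unknown, and your zero may hold. Until you have checked, report no hatching from that particular stock, name its balancer, and say that the balancer may contribute.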